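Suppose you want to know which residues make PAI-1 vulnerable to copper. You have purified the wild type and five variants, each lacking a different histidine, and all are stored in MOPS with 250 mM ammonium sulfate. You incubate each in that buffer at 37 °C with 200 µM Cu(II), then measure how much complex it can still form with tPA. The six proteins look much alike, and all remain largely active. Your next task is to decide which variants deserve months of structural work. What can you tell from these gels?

You can tell very little, because a variant can only show resistance under conditions that inactivate the wild type. Your storage salt suppresses that reaction. In 250 mM ammonium sulfate, halving activity in 30 minutes takes over 1000 µM copper. In 100 mM, it takes roughly 150 µM.

So store the proteins cold as before, but move each into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, just before warming. Use 4 µM protein and pH-corrected copper. Those midpoints are approximate, so first titrate the wild type in both buffers and choose a dose that clearly inactivates it at the lower salt.

Now, a mutation may also change spontaneous latency. Follow each protein over time, with and without copper, and convert the half-lives to rates using k = ln 2 / half-life. Subtract the copper-free rate, k₀, from the rate with copper. The variants worth pursuing are those whose k − k₀ is well below the wild type's. Discard candidates on the original gels, and you may discard the very residue you were seeking.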